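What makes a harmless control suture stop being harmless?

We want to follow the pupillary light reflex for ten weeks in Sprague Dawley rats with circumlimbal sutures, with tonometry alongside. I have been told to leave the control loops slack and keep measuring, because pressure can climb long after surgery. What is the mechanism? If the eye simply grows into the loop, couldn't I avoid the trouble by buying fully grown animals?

Best answer: The mechanism is unsettled, but buying adults won't get you out of it. In Long Evans rats, a snug nylon loop that leaves pressure normal at surgery produces sustained hypertension in about half of eyes within three to five weeks. This happens even after eye growth has plateaued, and without angle closure. Those eyes lose ganglion cells and acuity, which pulls the controls toward the glaucoma group.

One possibility is that the loop slowly tightens and raises episcleral venous pressure. Another is that scarring around the buried passes obstructs drainage, in which case slack might be only a partial answer. Loose tying does make hypertension less frequent, though some eyes still develop it. Weekly readings catch them under either explanation.

Your strain is untested, so assume it needs the same care. Leave visible gaps between thread and conjunctiva, and take awake pressures between 10 am and noon every week through week ten. Analyse pupil responses only from control eyes with at least 80% of their readings below 20 mmHg.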